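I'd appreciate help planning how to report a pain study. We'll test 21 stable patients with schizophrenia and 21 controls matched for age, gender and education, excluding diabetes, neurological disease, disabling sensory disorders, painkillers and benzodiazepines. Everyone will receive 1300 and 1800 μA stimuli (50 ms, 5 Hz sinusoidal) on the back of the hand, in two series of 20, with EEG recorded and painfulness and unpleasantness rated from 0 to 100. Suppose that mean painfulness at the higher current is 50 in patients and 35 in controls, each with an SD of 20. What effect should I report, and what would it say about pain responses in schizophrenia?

The difference is 15 points, with a standard error of about 6.2. Poorer skin sensation in patients could alter how a fixed current feels, but you exclude its main causes, and it would tend to lower their ratings, so it is an implausible explanation for higher ones.

Report that patients rated the 1800 μA stimulus 15 points more painful (95% CI about 2.5 to 27.5; t(40) = 2.43, p ≈ 0.02), with Cohen's d of 0.75 (roughly 0.1 to 1.4). This moderate to large, though imprecise, effect indicates that these stable patients report more pain from the same electrical stimulus, arguing against a general insensitivity to pain in schizophrenia.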